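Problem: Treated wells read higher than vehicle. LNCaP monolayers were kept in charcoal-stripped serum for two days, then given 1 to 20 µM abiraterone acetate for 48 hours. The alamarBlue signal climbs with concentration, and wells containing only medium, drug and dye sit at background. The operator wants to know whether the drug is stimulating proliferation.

Likely cause: Abiraterone acetate can increase dye reduction per cell while DNA and ATP stay level or dip. The effect requires cells, so clean blanks cannot exclude it.

Remedy: Measure DNA or count cells in matched wells at each concentration. Subtract blanks, normalise to the stripped-serum vehicle, and divide relative fluorescence by relative DNA. A ratio repeatedly above one means greater reducing activity per unit DNA. Report proliferation only if DNA or counts increase. Few lines have been examined, so establish the size of the bias in yours.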